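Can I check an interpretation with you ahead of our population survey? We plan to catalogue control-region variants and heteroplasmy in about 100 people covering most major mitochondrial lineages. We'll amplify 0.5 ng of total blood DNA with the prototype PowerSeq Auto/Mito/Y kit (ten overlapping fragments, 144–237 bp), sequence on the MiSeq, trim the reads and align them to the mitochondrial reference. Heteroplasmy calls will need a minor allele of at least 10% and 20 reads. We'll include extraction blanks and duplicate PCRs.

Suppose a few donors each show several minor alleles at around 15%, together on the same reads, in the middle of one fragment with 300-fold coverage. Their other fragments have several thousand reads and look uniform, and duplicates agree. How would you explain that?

I notice two clues: the minor alleles travel together, and their fragment has roughly a tenth of the usual coverage. Several linked differences suggest a separate template, since ordinary heteroplasmy usually involves a single site. A second person's DNA should generally show in other fragments too, and primer-derived bases would sit at the ends.

That makes me think of nuclear insertions of mitochondrial DNA, or NUMTs. Could they reach 15%? Blood has roughly hundreds of mitochondrial genomes per cell, so a NUMT would normally contribute around 1% or less. But 15% of 300 is only 45 reads, which is about 1% of several thousand. I could get this pattern if the NUMT amplified normally while the real mitochondrial fragment amplified poorly.

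A donor's variant under a primer would do just that, provided the nuclear copy still matches. Such variants are likely in a survey spanning many lineages. Duplicates would reproduce the bias, and blanks would stay clean.

My best explanation is therefore NUMT co-amplification exposed by a mitochondrial primer mismatch, and I would withhold these heteroplasmy calls even though they pass both thresholds. I would compare the minor haplotype with the nuclear genome and known polymorphic NUMTs, look for primer-site variants in the overlapping fragments, and check whether those donors share a haplogroup. With alternative primers or long-range mitochondrial PCR, I expect the minor alleles to disappear. For the survey, I would flag linked minor alleles in unusually low-coverage fragments, to avoid inflating heteroplasmy in particular lineages.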